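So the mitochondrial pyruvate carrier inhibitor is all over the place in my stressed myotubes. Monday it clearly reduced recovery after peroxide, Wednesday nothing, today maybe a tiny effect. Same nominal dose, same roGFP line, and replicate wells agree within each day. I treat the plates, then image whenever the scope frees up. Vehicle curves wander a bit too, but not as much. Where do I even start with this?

Start by fixing the time between adding the inhibitor and adding peroxide. Imaging whenever the scope frees up gives each day a different exposure, which fits wells agreeing while days don't. Check Monday's and Wednesday's image timestamps against your treatment times.

These are the causes I'd consider, likeliest first.

1. The cells compensate while they wait. Myotubes can switch to glutamine and fatty acids within hours, so an early effect may fade. Book the scope, then stagger dosing so every well gets the same exposure, say 30 minutes. Keep the duration of stress fixed too.

2. The medium or effective dose varies. Glucose falls and lactate builds in spent medium, and albumin binds UK5099, if that's your inhibitor. Use a fresh drug aliquot in warm, serum-free imaging medium with fixed glucose, glutamine and pH, and keep the drug present through recovery.

3. The peroxide challenge varies, which could explain the wandering vehicle curves. Dilute it just before use, standardise volume and washout, and leave out pyruvate, which destroys peroxide.

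4. The cultures differ. Match passage, density and differentiation day, since mitochondrial dependence rises as myotubes mature.

To separate these, run one batch with 15 minutes, one hour and four hours of inhibitor, each with a matched vehicle, timed so that all are challenged at the same stress duration. An effect that changes with exposure points to timing. Repeat your chosen interval on three days, alternating treatment order and comparing each result with that day's vehicle.

Finish each recording with diamide and then DTT to calibrate the roGFP range. Check that peak oxidation is similar between groups and below saturation, because a saturated probe hides the start of recovery.

If the effect still comes and goes, confirm that your dose suppresses pyruvate-driven respiration. If it does, the carrier's contribution may be small when other fuels are available, and withdrawing glutamine during the assay is a good way to expose it.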